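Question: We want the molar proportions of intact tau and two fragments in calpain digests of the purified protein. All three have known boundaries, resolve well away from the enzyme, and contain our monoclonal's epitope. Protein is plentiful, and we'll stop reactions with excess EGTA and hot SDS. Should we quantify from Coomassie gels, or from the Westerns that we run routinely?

Best answer: People will warn you about digestion continuing after sampling, but your stop mixture prevents it. The choice really turns on your comparing unlike molecules within a lane. Any readout weights each molecule by how well it detects it, and if those weights are unknown, so is the composition.

Coomassie weights your three forms roughly by mass, which you can allow for. The antibody supposedly counts each once. Yet in calpain digests of junctophilin-2, forms with the same complete epitope can blot very unequally, with one antibody preferring long forms and another short ones. This is unexplained and rests on one protein, so for tau it's only a suspicion. Your Western could exaggerate either the surviving protein or the products.

Use Coomassie, and don't treat antibody signals as proportions until they've been checked against it. Run a dilution series, and divide each band's intensity in the linear range by its sequence-calculated mass. The resulting molar amounts are approximate, because dye binding depends on composition. If you later need Westerns, blot matching dilutions and divide each band's signal by its molar amount at that load. Use raw blot fractions only if those three response factors agree within error.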